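A detector that recognises one form of a thing can report the others as absent. Biologists use the protein antithrombin to detect a particular sulfate modification on cell-surface sugars. But it binds only certain arrangements, so deleting an enzyme can abolish binding while most of the modification remains.

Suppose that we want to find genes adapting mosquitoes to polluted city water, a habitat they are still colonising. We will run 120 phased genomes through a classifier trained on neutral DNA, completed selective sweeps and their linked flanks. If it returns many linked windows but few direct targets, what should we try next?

Again the detector knows only part of the range, and what falls outside can go uncounted. Completed sweeps are its preferred sugar arrangements, while alleles still spreading are the overlooked remainder. The very genes we want could be dismissed as bystanders.

Such classifiers can label most partial hard sweeps, in which one new mutation has spread partway, as linked, even when centred. They rarely call them soft, meaning spread on several genetic backgrounds. Probably an unfinished sweep resembles a finished one's flank. Findings vary among laboratories, so test simulated partial sweeps first. Then add partial hard, partial soft and their two linked classes, with about 2,000 simulations each at final frequencies of 0.20–0.99. Held-out tests should show most partial hard sweeps recovered and the original classes little affected.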